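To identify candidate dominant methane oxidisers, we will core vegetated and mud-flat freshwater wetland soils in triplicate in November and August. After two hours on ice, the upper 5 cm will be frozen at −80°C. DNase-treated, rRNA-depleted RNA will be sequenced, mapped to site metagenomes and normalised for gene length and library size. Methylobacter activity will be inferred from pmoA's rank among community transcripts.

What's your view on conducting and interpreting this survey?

Transcript abundance reflects both synthesis and decay, so it is worth asking whether long-lived pmoA messages could make quiet Methylobacter look busy. A longer half-life could raise their abundance severalfold relative to other messages. However, bacterial mRNA generally turns over in minutes to hours, and you are comparing sites and seasons. To give you the wrong candidate, stability would have to favour Methylobacter over other methanotrophs carrying the same gene, by enough to erase its lead. That could affect a close contest, but is unlikely to create a large lead across cores.

The two hours on ice raise a related concern, because oxygen and methane gradients change after coring. Cooling slows both transcription and decay, so I would expect modest shifts, with little chance of a minor population becoming the leading source of pmoA. Keep the cores intact until sectioning and the holding time consistent, and be cautious about small seasonal differences, since August cores cool further.

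Assignment also matters, because pmoA is related to ammonia oxidisers' amoA and is similar among close relatives. Your site metagenomes largely handle this. Placing the assembled genes on a pmoA/amoA tree should identify Methylobacter, even where individual strains cannot be separated.

I would run the survey as planned. If Methylobacter pmoA ranks consistently near the top of community transcripts and well above other methanotrophs' pmoA, you can reasonably call it a candidate dominant active methane oxidiser in the upper 5 cm. From the same data, check for accompanying pmoB, pmoC and methanol dehydrogenase expression, and include mmoX when comparing methanotrophs. Rank combines population size with expression per cell and is relative to the rest of the community, so report it as transcriptional prominence. Oxidation rates would need separate measurements, but naming candidates does not.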